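**Preparing regrown enamel**

A polymer film made with too much 1,3-diaminopropane crosslinker softens at a lower temperature, even after the surplus has been baked out. Linkers bound at one end probably close into stable rings, occupying sites that should have tied chains together. Roughly equal amounts of the reacting groups work better.

Fly larvae with a heat-activated replication gene show something comparable. Half an hour at 35 °C sends their salivary gland nuclei into DNA synthesis nearly together. At 37 °C, entry is late and scattered, probably because transcription recovers unevenly.

The mechanisms differ, but in both, overdoing the step that creates a product makes that product worse.

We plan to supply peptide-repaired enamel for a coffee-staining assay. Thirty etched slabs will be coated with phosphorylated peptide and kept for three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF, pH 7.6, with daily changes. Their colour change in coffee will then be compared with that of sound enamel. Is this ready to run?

The growth step is set high with no milder comparison, so a side process could take over unnoticed. Supersaturation is the counterpart of surplus linker or extra heat, and aligned enamel is the product at risk. This buffer can leave disordered mineral whatever the coating, despite the fluoride, probably by spontaneous precipitation. The assay would measure staining of that deposit and attribute it to peptide repair. Revise the plan as follows.

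1. Use artificial saliva, and record its composition. Simply halving the buffer may not stop precipitation.
2. Incubate the medium alone for a day at 37 °C. If sediment appears or extinction at 405 nm rises, lower calcium, phosphate or pH and retest.
3. Grow coated, uncoated and unmodified-peptide slabs for about six days, changing the medium daily.
4. Check spare slabs for aligned crystals continuous with the enamel and for recovered hardness, before either staining the batch or rejecting the coating.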